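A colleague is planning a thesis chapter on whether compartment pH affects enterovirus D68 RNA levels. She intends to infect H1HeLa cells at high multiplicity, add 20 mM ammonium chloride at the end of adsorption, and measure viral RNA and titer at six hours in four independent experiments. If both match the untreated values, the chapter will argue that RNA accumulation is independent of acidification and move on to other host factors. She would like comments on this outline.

Add cultures that first receive the drug three hours after adsorption, because the chapter's argument turns on them. In this system, 20 mM ammonium chloride present from the end of adsorption delays growth by about an hour but leaves final RNA and titer normal. Introduced at three hours, it reduces RNA and sharply lowers titer. Four repeats of her present design would thus give a consistent negative for a drug that can lower the very quantity she is studying.

She should run the two schedules in parallel at the same dose, keep the drug on, and collect everything at six hours. Each needs its own drug-free control with medium changed at the same times. Three hours is the middle of the exponential rise, which runs from about two to four hours. Waiting until four or five hours gives no clear effect on RNA.

The drop will not by itself prove that RNA accumulation requires low pH, since sudden addition might cause a nonspecific shock. She should present the normal endpoint as particular to continuous treatment and organize the chapter around a drug-sensitive window.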